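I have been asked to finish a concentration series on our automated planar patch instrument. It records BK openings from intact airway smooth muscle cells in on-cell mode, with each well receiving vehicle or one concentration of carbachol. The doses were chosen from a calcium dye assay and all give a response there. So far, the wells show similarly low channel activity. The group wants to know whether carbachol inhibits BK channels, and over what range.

A quick report would call carbachol inactive when this design could simply be missing its effect. The chip leaves the cytosol intact, just as a cell-attached pipette does, so released calcium can stimulate the channels while another signal inhibits them. Nearly silent wells also leave little room for a decline.

The essential change is to raise calcium before dosing. I will program 1 µM ionomycin in saline with 1.8 mM calcium, wait for steady activity, and then deliver carbachol in that same solution. Every addition must contain ionomycin so that I do not dilute it. Calcium-free saline would be a poor substitute because the inhibitory signaling may itself require calcium.

For each well, I will find the mean number of open channels, NPo, and plot 1 − NPo(after dosing)/NPo(ionomycin plateau) against concentration. Vehicle wells will track rundown, and opening amplitudes will flag voltage drift.

I cannot assume this transfers to airway cells, so I will image them to check that the highest dose adds no calcium rise. The curve will describe high-calcium conditions only.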